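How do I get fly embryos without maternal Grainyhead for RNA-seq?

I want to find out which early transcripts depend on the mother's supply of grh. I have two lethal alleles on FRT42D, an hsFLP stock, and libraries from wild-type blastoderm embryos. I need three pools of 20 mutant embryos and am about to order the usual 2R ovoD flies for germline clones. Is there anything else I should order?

Best answer: A germline heterozygous for ubi-GFP loads fluorescence into all its eggs, so dark eggs identify clones that have lost the marker. Order FRT42D ubi-GFP and use that property. The common 2R ovoD chromosome is lethal over grh alleles, so it would leave you without mothers. The transgene probably disrupts grh, although this is unmapped.

Cross hsFLP; FRT42D grh/CyO virgins to the GFP males. Try heat-shocking the larvae at 37°C for one to two hours on two consecutive days. Mate the straight-winged virgin daughters to wild-type males, then hand-pick GFP-negative embryos before lysis, using fluorescent and nonfluorescent stocks as references. Unshocked mothers should lay essentially only bright eggs.

Dark embryos will be scarce, so run a pilot. You must screen 60 divided by the product of the dark fraction and the correctly staged fraction. Match stages closely and confirm hits with your second allele.

If you later use heterozygous fathers, don't genotype by absent ftz-lacZ expression. That balancer marker can go undetected without maternal grh.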